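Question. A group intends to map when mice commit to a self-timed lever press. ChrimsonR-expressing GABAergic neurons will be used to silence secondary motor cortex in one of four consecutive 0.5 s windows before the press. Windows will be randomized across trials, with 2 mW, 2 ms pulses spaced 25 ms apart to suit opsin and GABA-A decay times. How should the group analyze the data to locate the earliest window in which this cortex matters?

Model answer. Any such analysis takes its time resolution from the perturbation, and here that resolution has been inferred from the speed of molecular parts. An intact network can recover much more slowly than those parts. When it does, each perturbation reaches forward into the following interval, and effects are assigned to times that are too early.

Suppose the cortex matters only in the third window. Light in the second could leave it suppressed into the third, so both would show an effect, and the estimated onset would come a window too soon. Randomization cannot remove this bias, because it occurs within each trial.

The analysis therefore depends on first revising the train. The proposed spacing is 40 Hz, whereas about 10 Hz, at 2 ms and 2 mW, can fully silence this cortex through ChrimsonR. Faster trains can leave residual inhibition, whose cause is unknown and whose duration has to be measured. In awake mice with matched expression time, the group should test 5, 10, 20 and 40 Hz, calculating suppression as one minus the ratio of train firing to baseline firing. They should adopt the lowest rate that brings this close to one, require recovery to be brief relative to 0.5 s, and only then compare each window with unlit trials.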